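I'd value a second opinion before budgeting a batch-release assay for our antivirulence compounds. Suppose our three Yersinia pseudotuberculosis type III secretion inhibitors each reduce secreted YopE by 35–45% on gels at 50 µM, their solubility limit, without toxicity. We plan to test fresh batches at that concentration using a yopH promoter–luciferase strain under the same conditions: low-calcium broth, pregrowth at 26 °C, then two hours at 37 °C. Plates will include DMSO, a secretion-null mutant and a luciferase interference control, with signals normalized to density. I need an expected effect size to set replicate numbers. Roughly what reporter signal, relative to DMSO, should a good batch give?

The tempting estimate is 55 to 65% of DMSO, obtained by transferring the YopE reduction directly to the reporter. However, the gel measures exported protein, while luciferase measures expression from a yop promoter. The two are linked through feedback: at 37 °C, LcrF activates yop transcription, and low calcium permits export of negative regulators, notably LcrQ and YopD, allowing full expression.

Toxicity, density differences and direct luciferase inhibition are unlikely to mislead, given the stated results and controls. Matching the medium and temperature schedule also removes an obvious source of disagreement. What remains is whether the feedback responds proportionally to a partial block.

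There is good reason to doubt that it does. A secretion-null mutant retains its repressors and should give a low signal. Treated bacteria still secrete roughly 60% as much YopE as controls, which is probably enough export capacity to keep LcrQ below a strongly repressing level during two hours of induction. The promoter could then be almost fully active despite a real secretion defect. The mutant would demonstrate an excellent assay window without establishing sensitivity to these compounds. Because 50 µM is already the solubility limit, raising the dose to cross the feedback threshold is not an option.

A good batch should therefore be expected to read close to DMSO, roughly 90 to 100%, and may be indistinguishable from an inactive one. That range is a mechanistic estimate, with more confidence in a much weaker response than in the exact number. Replicates should not be budgeted around a 40% drop, and adding more is unlikely to rescue the assay. Budget for batch release by direct measurement of secreted YopE, with a known good batch run alongside as the reference.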